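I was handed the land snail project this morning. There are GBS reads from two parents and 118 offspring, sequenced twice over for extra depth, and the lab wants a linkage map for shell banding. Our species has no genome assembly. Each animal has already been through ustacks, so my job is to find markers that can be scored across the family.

I need shared tags, and at this depth cstacks could quietly drop most of them. Instead, I'll label each consensus by snail, pool them, and rerun ustacks with `-m 1`, since one record equals one locus. I'll retain tags found in half the animals, then reduce each group with at least 98% blastn identity to one sequence before aligning reads. Otherwise, alleles could become separate references, disguising the very heterozygotes my map needs. Support for this comes from a few plants, so I'll compare against cstacks on our snails.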